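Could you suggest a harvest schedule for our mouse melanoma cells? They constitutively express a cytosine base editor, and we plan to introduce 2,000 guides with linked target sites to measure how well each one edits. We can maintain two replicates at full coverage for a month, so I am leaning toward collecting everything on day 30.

Build your estimate from earlier harvests. In human leukemia cells with a constitutive cytosine editor, average editing and replicate agreement drop from about three weeks after infection, despite maintained coverage. Treat that as a risk in melanoma cells, with the dates as starting values.

Freeze pellets from both infections every three or four days, including days 10, 14 and 17. Locate the stretch where mean editing and replicate correlation hold steady, and sum each guide's reads across it within each replicate. Recheck agreement before merging replicates. Budget for pooling days 10–17, and exclude later harvests where either measure drops.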